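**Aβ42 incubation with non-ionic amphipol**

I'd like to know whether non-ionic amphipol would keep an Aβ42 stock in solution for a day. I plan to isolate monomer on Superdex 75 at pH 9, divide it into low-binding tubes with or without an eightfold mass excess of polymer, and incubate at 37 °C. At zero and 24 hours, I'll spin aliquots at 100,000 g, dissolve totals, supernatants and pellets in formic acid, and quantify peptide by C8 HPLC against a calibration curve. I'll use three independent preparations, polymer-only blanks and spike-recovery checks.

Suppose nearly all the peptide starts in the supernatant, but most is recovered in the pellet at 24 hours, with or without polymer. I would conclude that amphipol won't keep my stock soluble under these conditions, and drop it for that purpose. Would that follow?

The practical question is whether the peptide stays in solution, so the main concern is whether something other than aggregation could move it into the pellet. Amphipol forms particles of its own, and its sugar groups make them fairly dense, so bound peptide could sediment while still dispersed. However, small polymer complexes have sedimentation coefficients of roughly a few svedbergs and would need many hours to clear at 100,000 g. The zero-time sample also contains polymer and undergoes the same spin, yet its peptide stays in the supernatant. Pelleting at 24 hours therefore points to growth into much larger assemblies. Whether these are fibrils or peptide–polymer clumps makes little difference to the stock's usefulness.

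Tube walls and the air–water interface can adsorb Aβ42 or promote nucleation. Simple adsorption would mainly appear as missing material, whereas here most of the peptide is recovered in the pellet and can be checked against the totals. Aggregation started at a surface is still something the polymer would need to prevent during storage. Likewise, the polymer might itself encourage assembly by concentrating peptide, but that would only support dropping it.

Formic acid can formylate the peptide, and amphipol could stick to the C8 column or interfere with the peak. The blanks and spike recoveries address those effects, and poor detection in the supernatant would not explain abundant peptide in the pellet. Incomplete dissolution of aggregates would understate the pellet and so could not create this result.

Isolation at pH 9 slows aggregation, and any later fall in pH or carryover of seeds could hasten it. Both arms share the same starting material, however, and the claim is confined to these conditions. It does not exclude a delay of several hours or success at another ratio or temperature.

The conclusion would follow with high confidence. The risk of wrongly rejecting a useful stabiliser under these conditions is low, so go ahead as planned and drop the amphipol for this purpose if that result appears.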